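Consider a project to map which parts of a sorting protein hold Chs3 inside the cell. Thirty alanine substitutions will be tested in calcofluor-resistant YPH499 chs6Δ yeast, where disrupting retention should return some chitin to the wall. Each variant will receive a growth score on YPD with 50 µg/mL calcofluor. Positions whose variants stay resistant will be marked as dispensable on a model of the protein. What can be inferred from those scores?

A plate registers added chitin only when growth visibly falls. Resistance therefore fits both no restoration and restoration below that threshold, and on this medium partial restoration can go unseen. Resistant positions are thus not necessarily dispensable. Inhibition can also have other causes, and limited evidence suggests that doubling the YPD dose gives false positives. The map needs a second test, so add buffered synthetic complete plates with 50 µg/mL calcofluor, which can expose weak suppressors. Include dye-free plates, the parent and chs6Δ apl6Δ as a weak control. Measure chitin at conflicting or decisive positions before marking them.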